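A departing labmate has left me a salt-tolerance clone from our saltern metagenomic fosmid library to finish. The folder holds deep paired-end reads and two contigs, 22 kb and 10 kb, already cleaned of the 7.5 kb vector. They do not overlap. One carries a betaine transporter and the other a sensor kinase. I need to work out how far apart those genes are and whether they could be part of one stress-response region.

The natural first move is to blame a repeat and design outward primers to close the gap. A sequenced product joining the contigs without vector would indeed settle it. But a failed PCR would tell me little, and there may be no genomic gap to close. Two unrelated fragments can be cloned in one circle, separated on both sides by complete backbones. The assembler would have merged those copies, and cleaning would have erased the trace.

I cannot take comfort from having 32 kb, either. Adding one vector gives 39.5 kb and adding two gives 47 kb, both inside the approximate 38 to 52 kb packaging window.

So I will restreak, get long reads and build the circle with vector included, insisting on reads that run from unique DNA through each full backbone into unique DNA again. Then I will cut at a site found only once per backbone. Two fragments adding up to the assembly would confirm a double construct.

In that event, the distance between my genes has no biological meaning. I would classify each insert separately and subclone to find which confers tolerance. Until I know, I will record their linkage as unresolved.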